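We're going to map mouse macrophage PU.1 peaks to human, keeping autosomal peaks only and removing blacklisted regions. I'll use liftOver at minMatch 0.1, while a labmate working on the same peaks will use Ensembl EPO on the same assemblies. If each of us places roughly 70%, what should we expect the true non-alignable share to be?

Best answer: The default liftOver threshold is notoriously strict across species, but at 0.1 you've already taken care of that.

What you'd be comparing is two totals, and totals say little about membership. Two imperfect detectors built on different rules can succeed equally often while stumbling on different items.

Your chains and EPO anchor and filter matches differently, so each places peaks that the other drops. Agreeing on 30% would feel like confirmation, yet you would both be too high. Something nearer 15% is plausible, although that size rests on little evidence and isn't a correction factor.

Merge your results by peak ID, and call a peak non-alignable only if neither of you places it. Have your labmate count any peak with at least one base aligned to a human base. Add your successes together, subtract the shared ones, and take what remains of the full set as your estimate. Before quoting it, confirm that the shared peaks land in the same places.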